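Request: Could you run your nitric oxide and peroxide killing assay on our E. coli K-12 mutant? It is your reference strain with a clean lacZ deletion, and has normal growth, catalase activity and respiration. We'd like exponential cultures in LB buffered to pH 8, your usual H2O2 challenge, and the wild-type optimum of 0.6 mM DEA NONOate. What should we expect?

Reply: People often worry that the alkaline donor stock will shift the pH, but your medium is buffered. Reusing a wild-type dose in a mutant raises a separate question, since deleting an agent's main target can leave its other effects cancelling out. Nitric oxide at this dose sensitizes chiefly by inhibiting catalase, while also giving some protection, possibly through iron binding. In cells without catalase, that protection can conceal the sensitization that remains.

For that to happen, catalase has to be missing, and yours is fully active. The donor should inhibit it by about 95%, just as in our reference strain.

Expect the combination to kill substantially more than the two separate treatments would predict. We'll use 0.6 mM as requested, with the normal untreated, donor-only, peroxide-only and combined tubes, and plate after 45 minutes at 37 °C.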